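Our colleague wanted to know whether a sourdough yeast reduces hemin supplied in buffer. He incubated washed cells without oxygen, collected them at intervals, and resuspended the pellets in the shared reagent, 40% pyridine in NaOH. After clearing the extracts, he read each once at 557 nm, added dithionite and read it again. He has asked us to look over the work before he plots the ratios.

These ratios may overstate reduction. Exposing yeast to 40% pyridine drives up the ferrous peak, probably as reductants escape from damaged cells, and there is no established correction.

He should repeat the experiment anaerobically, stripping the pellets with 10% pyridine in 0.2 M NaOH for just 1–2 minutes. He should then centrifuge promptly, transfer the liquid, and only then raise its pyridine to 20%. Because support for this concentration is thin, he should test 10%, 20% and 40% on his isolate, keeping the lowest that recovers enough heme without drifting between scans.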